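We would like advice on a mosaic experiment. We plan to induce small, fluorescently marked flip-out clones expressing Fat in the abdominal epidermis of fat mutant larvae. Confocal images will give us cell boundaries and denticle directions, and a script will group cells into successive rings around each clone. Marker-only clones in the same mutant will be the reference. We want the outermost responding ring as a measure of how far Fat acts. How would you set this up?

Make the same clones in dachsous mutants, including their own marker-only reference. When tendons are the source in mutant larval skin, weak shifts appear two cells away even without the binding partner, and they are likely nonspecific. Your clones may behave differently, but this is a good reason to check before treating the outermost altered ring as range.

1. Prepare all four groups with matched backgrounds and the same induction conditions, using one Fat construct. Separate references matter because the mutants begin with different polarity patterns.

2. Check ring assignments against cell outlines. Set aside cells lying between nearby clones, whose source is ambiguous.

3. Hide the genotypes and calculate (anterior-pointing − posterior-pointing)/(all denticles, including sideways ones). Compare equivalent denticle rows, and keep the front and back of each clone separate, since turning away gives opposite signs on the two sides.

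4. Average equivalent positions within each larva. Five larvae per group is a reasonable beginning, although weak relay could escape detection.

5. Verify that the first ring does not clearly repolarise in dachsous mutants. In fat mutants, compare second-ring cells with the first-ring cells that connect them to the clone.

6. For each position, try (Fat clones − marker clones in fat mutants) − (Fat clones − marker clones in dachsous mutants), with a confidence interval across larvae. This estimate assumes that any nonspecific effects add on similarly in both backgrounds.

7. Credit an excess only when it points the way the intervening cells turn. A clear excess of that kind makes relay plausible, while a shift matched by the control adds nothing to the range.

Count outward from the clone, stop at the first ring that fails to respond clearly more than the control, and report the number of rings before it.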